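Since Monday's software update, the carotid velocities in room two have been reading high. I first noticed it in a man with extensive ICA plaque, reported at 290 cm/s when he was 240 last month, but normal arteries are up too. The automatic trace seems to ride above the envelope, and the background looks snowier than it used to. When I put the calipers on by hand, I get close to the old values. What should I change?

Turn down the spectral Doppler gain first. The update has probably reset it or the automatic optimisation, and the trace is now following noise above the true envelope. That fits both the snow and your normal manual readings.

1. On a normal carotid, lower the gain until the background is nearly black but the systolic peak remains clear. Compare automatic and manual readings on the same frozen beats.
2. If the trace still rides high, reduce its sensitivity or raise its threshold until it hugs the envelope.
3. If the snow persists or returns, switch off automatic spectral optimisation and compare dynamic range, reject and noise reduction with the old preset or a stored image from before Monday.
4. Check about five arteries, including a stenosis, since a faint jet is easily clipped. Aim for agreement within about 5%, then save and back up the preset.

If that fails, ask the manufacturer's applications specialist to restore the old settings or check the new tracing algorithm. Use manual calipers until it is fixed, and tell everyone who uses the room.

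Remeasure the stored waveforms from all room two studies since Monday, starting with those near a grading or treatment threshold. Amend your patient's report if his manual value is near 240 cm/s, so that 290 isn't taken as progression.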